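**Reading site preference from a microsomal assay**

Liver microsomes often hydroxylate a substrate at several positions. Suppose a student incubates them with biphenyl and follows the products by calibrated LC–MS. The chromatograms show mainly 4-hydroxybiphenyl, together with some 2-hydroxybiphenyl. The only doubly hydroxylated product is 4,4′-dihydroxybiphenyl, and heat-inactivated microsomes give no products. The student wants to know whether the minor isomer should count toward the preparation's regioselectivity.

Count the minor isomer, and calculate regioselectivity from initial rates as usual. A singly hydroxylated compound is suspect when a labile, doubly hydroxylated product could generate it by shedding one hydroxyl, as can happen with dihydroxyarginine. Here the only diol is a stable phenol with no hydroxyl at position 2, so even losing one could not give the minor isomer. Reanalyzing aged samples is unnecessary. Fit the early, linear rise of each monohydroxybiphenyl and report the ratio of the slopes as the site preference of the whole preparation.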